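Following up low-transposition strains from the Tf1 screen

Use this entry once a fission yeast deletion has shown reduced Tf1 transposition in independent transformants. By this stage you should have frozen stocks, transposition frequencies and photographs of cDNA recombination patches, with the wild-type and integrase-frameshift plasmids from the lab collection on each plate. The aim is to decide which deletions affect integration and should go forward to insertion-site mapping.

Judge every deletion against stable, catalytically dead integrase. The protein promotes recombination without catalysis, so an integration-only block leaves about two-thirds of wild-type recombination. The frameshift lacks the protein and leaves somewhat under half, which sets the bar about a third too low.

1. Prepare several active-site substitutions. Confirm that each abolishes integration and preserves protein levels, because an unstable allele would recreate the frameshift's problem.

2. Assay these, wild type, the frameshift and the deletions together with one reporter. Count recombinants per viable cell from liquid cultures, since patches can hide two- to fourfold losses.

3. Express all frequencies as fractions of wild type, and average the active-site alleles to get B. Choose a cutoff slightly lower, such as 0.60 for a B of 0.67. This is a judgment, and the usual baseline rests on few alleles, so use your own values and scatter.

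4. Divide each deletion's fraction R by B. Matching the frameshift gives roughly two-thirds and does not qualify as integration-specific. When R misses the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself. Integration may also be impaired, particularly if transposition falls much further. The ratio is approximate because recombination may not track nuclear cDNA proportionally.

5. Quantify Gag and integrase in every strain, and set aside those down twofold or more. Passing the cutoff does not guarantee normal protein.

6. Introduce the frameshift element into the remaining deletions. If integrase protein explains their extra recombination, the signal should drop to that of the frameshift in a wild-type host.

7. Measure mature cDNA by DNA blot to check its production. A normal amount does not show that it reached the nucleus.

Send the survivors for mapping as late-step candidates whose direct role is unproven. Validate separate controls for other elements, since Ty1 and Ty3 need integrase to make cDNA.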